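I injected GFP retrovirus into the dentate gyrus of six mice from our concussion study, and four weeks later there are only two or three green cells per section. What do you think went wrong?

My best bet is too little active virus. Retrovirus labels only cells dividing within hours of injection, and the adult dentate has few of those, so you need around 10^8 infectious units per ml or better. Titer a matching aliquot on 293T cells, and concentrate or replace it if it's weak. Use single-use aliquots, thawed on ice just before surgery.

Before that, stain spare sections with anti-GFP if you haven't, since native fluorescence can miss many cells. Check the needle tracks too, because a missed injection is the next suspect. Typical adult coordinates are 2 mm behind bregma, 1.5 mm lateral and about 2.2 mm below the skull. Confirm them with dye, inject 1 microliter over five to ten minutes, and wait five more before withdrawing.

The mice may also have had few dividing or surviving cells. Neurogenesis drops steeply with age, and injury can change it. Compare with shams and stain for doublecortin: plentiful young neurons with good needle placement point to the virus, while a loss confined to injured mice suggests a real effect.

Next time, pilot the stock in two mice aged six to eight weeks and look after seven days. If yields stay low, use BrdU or EdU for counts and keep the retrovirus for morphology, for which your existing cells may already be enough.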